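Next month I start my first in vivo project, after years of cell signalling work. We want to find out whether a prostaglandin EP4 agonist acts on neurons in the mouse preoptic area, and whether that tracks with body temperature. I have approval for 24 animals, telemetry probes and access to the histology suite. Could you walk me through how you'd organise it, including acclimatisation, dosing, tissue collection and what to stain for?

I'd record temperature in a crossover, then give a final dose and stain for phospho-CREB and Fos. EP4 signals mainly through Gs, so Fos alone could miss responding neurons.

1. Use four mice to pilot dose and timing. Assign the other twenty to vehicle or agonist at two collection times, five per group, balanced for sex.
2. Implant the probes, adding a preoptic or ventricular guide cannula if approved, since systemic dosing can change temperature through vasodilation. Allow 10 to 14 days for recovery.
3. Handle and mock-dose daily for a week, because injection stress raises temperature and both markers. Record three baseline days at a fixed ambient temperature. Around 29 to 30°C favours detecting fever, while 22°C favours hypothermia, and your pilot should allow for either.
4. Start from published doses for your compound and route. Typical volumes are 100 to 200 nl into tissue or 1 to 2 µl into the ventricle. Give agonist and vehicle in random order, three or more days apart, at the same morning hour, recording for four hours.
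5. After washout, dose again and perfuse at 15 to 30 minutes for phospho-CREB or 90 minutes for Fos. Use cold 4% paraformaldehyde promptly after anaesthesia, as phosphorylation changes within minutes. Postfix overnight, sink in 30% sucrose and cut 30 µm series, storing spares in cryoprotectant at -20°C.
6. Co-stain with NeuN or HuC/D, and detect Ptger4 by RNAscope on an RNase-free series, since EP4 antibodies are often unreliable. Measure phospho-CREB as nuclear intensity because basal staining is substantial.
7. Analyse the median and medial preoptic areas blind, check cannula placement, and plot each mouse's signal against its temperature change.

Temperature changes can themselves activate preoptic neurons, so an early response concentrated in Ptger4-positive cells is your best evidence. Proving direct action would take slice recordings under synaptic blockade or local receptor deletion.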